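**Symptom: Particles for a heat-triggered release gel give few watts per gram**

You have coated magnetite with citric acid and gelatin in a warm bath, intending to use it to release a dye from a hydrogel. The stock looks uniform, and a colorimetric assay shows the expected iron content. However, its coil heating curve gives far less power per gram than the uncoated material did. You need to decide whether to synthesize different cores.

**Likely cause:** Your calculation includes iron that hardly heats. Citric acid etches magnetite into soluble complexes and ultrasmall fragments, and colorimetry counts both. Warm treatment often leaves only about half the iron in magnetic particles, and gelatin-containing preparations may retain much less. Evidence across coatings is limited, so test your own stock.

**Remedy:** Seal a measured volume, freeze it at 250 K and acquire a magnetization curve to 5 T. Remove the water and holder background, then extend the straight high-field portion back to zero field. Divide this intercept by the aliquot volume and the bare-core specific magnetization, about 50 A·m²/kg if treated cores measure 7–8 nm. This gives the magnetic oxide concentration, c. Recalculate watts per gram using c × heated volume as the mass.

**Confirmation:** Compare 0.70c with the colorimetric iron concentration. They should agree for the uncoated dispersion. A shortfall in the coated stock, together with a positive high-field slope, supports etching. If the recalculated heating is satisfactory, try milder coating conditions before replacing the cores.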